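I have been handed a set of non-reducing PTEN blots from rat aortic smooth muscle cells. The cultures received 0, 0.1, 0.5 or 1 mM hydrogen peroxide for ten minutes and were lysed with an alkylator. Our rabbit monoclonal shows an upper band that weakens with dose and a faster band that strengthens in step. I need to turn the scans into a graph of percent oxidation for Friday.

These two bands arise because a disulfide makes PTEN migrate faster. Comparing them works provided the antibody sees both equally. That can fail after S-nitrosocysteine, which can leave an oxidized form that a monoclonal detects poorly. In that case I would measure loss of the reduced band and check that DTT, but not ascorbate, restores it.

These cultures received only peroxide, though, and the signal leaving the upper band is turning up in the lower one. I will subtract background, calculate 100 × oxidized/(oxidized + reduced) for each lane, and plot that against dose.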